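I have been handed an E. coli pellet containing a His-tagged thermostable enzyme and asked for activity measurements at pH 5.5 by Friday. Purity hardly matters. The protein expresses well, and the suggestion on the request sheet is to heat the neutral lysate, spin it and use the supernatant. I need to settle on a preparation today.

Surviving heat at neutral pH tells me little about solubility in acid. A heated preparation could look fine, then mostly precipitate in my reactions and pass for a poor catalyst. I will skip heating, bind the clarified lysate to cobalt resin, wash, and elute at pH 7.4. Acid goes in only when I assemble the reactions. The evidence for this risk comes from just one enzyme, so I will check mine by incubating an aliquot under full assay conditions, spinning it, running supernatant and pellet on a gel, and confirming turnover of a known substrate.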